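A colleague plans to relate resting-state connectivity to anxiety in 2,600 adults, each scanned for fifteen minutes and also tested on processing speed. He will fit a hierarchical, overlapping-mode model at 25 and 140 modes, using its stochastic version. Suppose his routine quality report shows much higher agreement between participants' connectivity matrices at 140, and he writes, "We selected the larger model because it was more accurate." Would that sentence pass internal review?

It should not pass, because resemblance between people does not demonstrate accuracy. Such a rise is a known behaviour of stochastic PROFUMO in large adult cohorts. It may arise because coarse modes mix signals and produce false connections, or because the larger model shrinks individuals further toward the group prior. The latter could weaken the very differences an anxiety study needs.

He should first establish how many of the 140 modes are non-empty and free of artefact, both in the group and in individuals. The stochastic version does not ensure that they all survive.

If he wants to argue from agreement, he should regress each set of maps onto split halves of held-out participants' data with no connectivity prior. He should then compare agreement and identification of individuals, across all edges and among matched modes alone. A lost gain or poorer identification means dropping that argument.

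For the selection itself, prediction is a sensible default, though not a proven one. He should cross-validate both fits against processing speed, keep that score out of the anxiety analysis, and use whichever predicts it better.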